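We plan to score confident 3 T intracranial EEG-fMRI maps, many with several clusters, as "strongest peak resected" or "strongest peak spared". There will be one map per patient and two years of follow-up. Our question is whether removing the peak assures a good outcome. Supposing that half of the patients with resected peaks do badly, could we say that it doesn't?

Best answer: Your two-way split has a catch-all category, and mixing cases with different prospects can flatten a strong association. With intracranial maps, "spared" covers patients with no cluster removed, who tend to do badly, and patients with a weaker one removed, who often do well. Pooling them can spoil predictions of failure. Findings vary between labs, so anyone making those predictions should check, and leave partial cases indeterminate.

But look at your denominator. It contains only patients whose peak lies inside the cavity. You could divide the spared group in any way you liked without moving a single patient into or out of that count.

So yes, that result would show that removing the peak does not assure success. Keep your scoring, and report the proportion doing well with its confidence interval.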